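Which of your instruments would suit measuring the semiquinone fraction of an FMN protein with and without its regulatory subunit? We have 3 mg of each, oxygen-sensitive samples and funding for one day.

I don't have instruments of my own or know your facility's list, but I'd book a scanning UV-visible spectrophotometer, ideally in a glovebox. Sealed anaerobic cuvettes also work. It uses little protein and gives the semiquinone fraction across a whole titration.

- Prepare about 0.5 mL of 40 µM FMN protein per run, which is 0.6 mg for a 30 kDa protein. Run it alone and with a 1.2 to 2-fold excess of subunit, at concentrations well above the Kd.
- Titrate with dithionite in steps of about 0.1 electron per FMN, scanning from 300 to 750 nm once each reading settles.
- Follow neutral semiquinone at 580 to 600 nm (roughly 4 to 5 mM⁻¹ cm⁻¹), or the anionic form near 370 to 400 nm. Compare the maximum fractions using full spectra.
- Binding may weaken the radical's absorbance, so fitting with free-protein spectra could undercount it and misjudge the subunit's effect. To check yours, mix preformed semiquinone with subunit anaerobically, without more dithionite, and compare with the dilution-corrected sum of their separate spectra.

X-band EPR is better if those spectra disagree, another chromophore overlaps or the radical fraction is small. Count spins with and without subunit, using about 200 µL at 50 to 100 µM, nonsaturating power and a spin standard, and expect 10 to 20% uncertainty. If both instruments are available, freeze a matched pair at half reduction as a cross-check.

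Degas buffers the day before. If you can, rehearse one titration and the mixing check at home before booking, because equilibration can eat your day. About 1 µM benzyl viologen usually speeds it up, though its radical also absorbs near 600 nm.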